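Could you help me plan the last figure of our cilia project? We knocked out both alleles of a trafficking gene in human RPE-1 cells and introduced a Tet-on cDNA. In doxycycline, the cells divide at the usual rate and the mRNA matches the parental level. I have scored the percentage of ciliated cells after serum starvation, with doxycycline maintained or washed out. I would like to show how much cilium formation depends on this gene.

Start by finding out whether your induced cells ciliate as well as the parental line. They rely on an artificial promoter and could already be partly deficient despite their division rate and mRNA. Washout would then show only the additional loss. I cannot predict whether your line is affected.

1. Make a rescue line by adding the gene under its native regulatory sequences to your Tet-on cells.
2. Score parental, Tet-on and rescue cells together, with doxycycline maintained or withdrawn, in independent experiments.
3. Call parental ciliation in doxycycline W, induced ciliation U and washout ciliation R. Divide R by any fold change that washout causes in parental cells.
4. Plot U/W, R/U and their product R/W, with confidence intervals.
5. Judge U/W first. If it sits tightly around 1, your existing comparison is adequate. If it is low and rescued, feature R/W, since washout alone understates the dependence. If rescue fails, investigate clonal changes and both constructs.
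6. Repeat in another clone, and note that residual expression may keep washout milder than a null.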